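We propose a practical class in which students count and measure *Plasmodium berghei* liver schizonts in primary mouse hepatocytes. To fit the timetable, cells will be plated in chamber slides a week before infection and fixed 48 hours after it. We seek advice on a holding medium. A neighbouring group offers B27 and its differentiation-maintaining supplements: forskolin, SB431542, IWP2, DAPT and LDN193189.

Review: The supplements on offer were assembled to preserve cells, but your class will measure what develops inside them. Merit on the first score need not carry to the second, and effects seen singly need not survive mixing. Taking the whole set could leave students with beautiful monolayers and little to measure.

For *P. falciparum* in human hepatocytes, this cocktail supports schizont number and size poorly although three ingredients help individually. That is unexplained, and in your rodent system it remains only a possibility to test.

Choose by infected pilot slides. Compare serum-free Williams' E plus B27 against separate additions of IWP2 (0.5 µM), SB431542 (10 µM) and DAPT (5 µM), regarding the doses as provisional. Use the same cell preparation and sporozoite batch throughout, and accept a blend only if its 48-hour schizonts outdo those with both the base and its best single ingredient.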